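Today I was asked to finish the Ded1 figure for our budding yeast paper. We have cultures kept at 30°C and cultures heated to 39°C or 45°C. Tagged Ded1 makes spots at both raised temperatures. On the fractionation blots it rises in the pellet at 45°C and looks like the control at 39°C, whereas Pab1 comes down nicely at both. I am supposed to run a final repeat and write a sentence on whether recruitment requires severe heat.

Those spots at 39°C bother me, because the cells show an assembly that the blot does not. Granules from harsh heat tolerate extraction, but a protein gathered under milder heat may slip into the supernatant. Pab1 only tells me that Pab1 held on. Another native repeat could reproduce the same loss, so I need to secure the associations while the cells are whole.

The moment heating stops, I'll fix a little of each culture for counting spots and split the rest, including the 30°C flask. I'll collect one portion straight away. The second goes to 1% formaldehyde, roughly 0.7 ml of 37% stock per 25 ml, and sits in ice water for an hour. Then I'll quench with 0.1 M glycine, collect and wash.

Both sets get glass bead lysis at 4°C. My buffer is 50 mM Tris-HCl pH 7.6, 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40 and 1 mM β-mercaptoethanol, plus EDTA-free protease inhibitors. Staying at 4°C, I'll remove debris for 10 minutes at 2,000 × g, set aside a total, and spin for 10 minutes at 10,000 × g. Both fractions need 20 minutes at 95°C in sample buffer to undo the crosslinks.

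For each protein I'll divide pellet by supernatant, then compare fixed with fixed 30°C and native with native 30°C. Formaldehyde can catch bystanders, so Pyk1 has to remain soluble. If it doesn't, I'll fix less and check for intact cells. An extra flask gets 100 µg/ml cycloheximide 10 minutes ahead of heating, which should prevent granules that need polysomes to disassemble.

If the 39°C enrichment appears only after fixation, I'll write that Ded1 is recruited, probably in a labile form. I say probably because this rescue has little evidence behind it and its mechanism is unproven. Native enrichment I can call stable. Before naming the spots stress granules, I need colocalization at both temperatures.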